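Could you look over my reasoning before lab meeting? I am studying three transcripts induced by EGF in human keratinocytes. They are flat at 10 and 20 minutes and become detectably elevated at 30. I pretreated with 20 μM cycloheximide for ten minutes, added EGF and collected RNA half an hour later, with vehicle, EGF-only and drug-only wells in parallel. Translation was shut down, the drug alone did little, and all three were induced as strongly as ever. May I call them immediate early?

Your half-hour collection coincides with the first detectable rise, and that is what makes the result convincing. I would hesitate if these transcripts had been climbing for an hour or more before you collected them. Over that interval, drug-treated cells can make up an initial shortfall, leaving a second phase transcript looking untouched. You measured the opening response itself, so you can read it at face value.

For the meeting, put your normalized values on a linear scale and verify that EGF induction is significant for each transcript. Then show the fraction lost, 1 − (both − vehicle)/(EGF − vehicle), with its spread across replicates. Beside it, show 1 − (both − drug alone)/(EGF − vehicle), which discounts any additive contribution from cycloheximide. Given your quiet drug-only wells, the two should be close, but mention it if they lead to different calls.

With losses under the usual working cutoff of 20%, as your description implies, call all three immediate early. Put the collection time on the slide and say that it matches onset. You don't need another experiment for this claim.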